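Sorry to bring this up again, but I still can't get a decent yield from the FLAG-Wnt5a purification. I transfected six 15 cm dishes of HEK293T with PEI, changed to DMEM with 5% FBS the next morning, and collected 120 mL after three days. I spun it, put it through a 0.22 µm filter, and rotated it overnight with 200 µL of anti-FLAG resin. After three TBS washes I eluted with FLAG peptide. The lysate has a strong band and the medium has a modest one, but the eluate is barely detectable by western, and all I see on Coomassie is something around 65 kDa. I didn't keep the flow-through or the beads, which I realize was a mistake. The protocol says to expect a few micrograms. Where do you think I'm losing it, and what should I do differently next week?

My best bet is that most of the Wnt5a sticks to the beads and plastic, because it's lipidated and your washes and elution have no detergent. The 65 kDa band is probably serum albumin.

1. To reduce sticking, add 1% CHAPS to the washes and elution, and use low-binding tubes. Elute three times for 30 minutes with 150 to 200 µg/mL peptide, using 3xFLAG peptide if that's your tag.
2. Capture may be poor because serum carriers mask the tag. Add 1% Triton X-100 or CHAPS to the cleared medium and check that the pH is near 7.4. If you're using M1 resin, it needs calcium and a free N-terminal FLAG.
3. Secretion may be limiting, since overexpressed Wnt largely stays in the ER. Use 10% FBS, and filter through low-binding PES.

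Before scaling up, try 10 mL with and without detergent. Blot equivalent proportions of the medium before and after filtering, flow-through, washes, eluate and boiled beads. Use anti-Wnt5a if possible, since antibody heavy chain from the resin runs nearby.

Signal on the beads means elution failed, so try glycine at pH 3.5 with CHAPS, neutralize immediately and check activity. Signal in the flow-through means capture failed, so enrich on Blue Sepharose first. Even a good prep may look faint on Coomassie, so quantify by western against recombinant Wnt5a.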